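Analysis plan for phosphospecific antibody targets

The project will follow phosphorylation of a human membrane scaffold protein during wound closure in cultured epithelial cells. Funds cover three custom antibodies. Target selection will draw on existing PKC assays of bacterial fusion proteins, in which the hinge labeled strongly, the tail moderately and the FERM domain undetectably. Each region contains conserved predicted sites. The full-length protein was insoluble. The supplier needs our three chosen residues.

No antibody will be ordered until the FERM sites have been retested in smaller constructs. Ranking the present signals would reward regions that behave well in bacteria. A misfolded FERM domain could mask a good substrate site, and the entire time course would then omit it. Support for this kind of masking is limited, so we will check it on our own protein.

Each FERM site cluster will be expressed at two lengths, roughly 200 residues and a nested 120, with boundaries in loops where possible and flanking residues retained. We will log solubility and assay both with activated PKC, alongside inactive-kinase, tag-only and substrate-free controls. Labeling will be calculated as band signal minus background, divided by moles of substrate.

A cluster qualifies when any construct covering it labels reproducibly and depends on active kinase. Negative clusters will be shortened or reframed, and provisionally excluded only after short, soluble constructs fail.

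All conserved sites in qualifying regions will undergo alanine substitution, with no preference for the brighter hinge. Because fragments can display residues that the intact protein buries, the final three will be chosen from confirmed sites using conservation and mass spectrometry of the scaffold isolated from cells.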